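A polymerase screen is meant to find enzymes that make plenty of RNA. Candidates are commonly tested in the mildly alkaline buffer developed for the standard enzyme, T7. Some work well only in mild acid, so the screen makes them look feeble and they may be discarded.

A cell culture benchmark is meant to show how closely lung cells made from stem cells resemble those taken from tissue. The tissue cells need supporting fibroblasts, but these cause the derived cells to lose identity markers. Giving fibroblasts to both understates the resemblance.

In each case, the condition applied to everyone was chosen to suit just one participant.

Exercise

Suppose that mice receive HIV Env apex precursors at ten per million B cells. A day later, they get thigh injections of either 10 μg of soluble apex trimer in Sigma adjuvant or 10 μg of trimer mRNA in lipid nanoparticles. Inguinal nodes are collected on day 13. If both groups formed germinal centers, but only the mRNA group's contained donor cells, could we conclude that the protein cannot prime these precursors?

Solution

Two unlike materials are being delivered in a single way. Whenever requirements differ, a score partly reflects how well the test conditions happen to meet them. The thigh injection corresponds to the alkaline buffer or the fibroblasts, and the mRNA to the candidate that they suit.

Analogy cannot tell us what the protein prefers. It is a known particular that this formulation barely primes rare precursors intramuscularly, yet works intraperitoneally at the same dose. The conclusion would therefore be a false negative. Host germinal centers do not rescue it, since they do not show that the apex epitope arrived intact.

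To test priming, mix 10 μg of trimer in 100 μL of PBS with 100 μL of Sigma adjuvant for at least 25 minutes. Inject all 200 μL intraperitoneally and examine the spleen on day 13. Leave the mRNA group unchanged, and retain intramuscular protein as an additional route control.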